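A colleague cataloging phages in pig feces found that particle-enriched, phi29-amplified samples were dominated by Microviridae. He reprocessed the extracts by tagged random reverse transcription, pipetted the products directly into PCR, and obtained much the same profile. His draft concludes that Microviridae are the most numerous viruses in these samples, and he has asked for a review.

The agreement does not establish that conclusion. Reverse transcriptase can copy single-stranded DNA, and leftover tagged primer may complete the tagging during PCR, without separate second-strand synthesis. Both preparations could therefore favor Microviridae. Evidence from human stool is mixed, and pig feces need their own check.

Add known amounts of single- and double-stranded control DNA to the extracts and repeat both workflows. Divide the controls' single-to-double-stranded read ratio by their input mass ratio. Values well above one in both indicate shared bias. Meanwhile, claim only dominance among amplified reads.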